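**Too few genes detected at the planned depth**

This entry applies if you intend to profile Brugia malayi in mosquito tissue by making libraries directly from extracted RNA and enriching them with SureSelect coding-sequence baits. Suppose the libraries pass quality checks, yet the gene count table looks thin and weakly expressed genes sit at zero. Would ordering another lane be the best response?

**Likely cause:** Total RNA libraries carry abundant rRNA through this capture. Making up for it with depth takes roughly two to six times the sequencing needed after poly(A) selection.

**Diagnosis:** Outcomes differ between labs, so inspect a shallow total RNA capture from your lowest-burden sample. Use a combined host and target reference, and allow multimappers, because a unique-read filter conceals repeated rRNA loci. Omit rRNA-overlapping genes when counting coding reads. Estimate the depth needed as desired coding counts / (target-mapped fraction × coding fraction).

**Action:** Buy the extra reads if that depth is affordable. If rRNA makes it too costly, return to the RNA and reserve an unselected portion for any bacterial capture. Poly(A)-select 1,000 ng, which nearly eliminates the rRNA, then prepare a library and hybridize 200 ng at 65 °C for 24 hours. Compare the two preparations at equal depth. If neither yields well, investigate parasite abundance, baits and annotation. If the selected one gives more coding reads, remake the nematode libraries that way.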